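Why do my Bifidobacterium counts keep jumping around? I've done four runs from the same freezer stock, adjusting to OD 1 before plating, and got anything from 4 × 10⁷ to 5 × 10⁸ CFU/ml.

My best bet is that a varying fraction of your cells is dead at harvest. OD counts dead cells too, and bifidobacteria can lose viability quickly once they have acidified the medium. Your highest count is reasonable for OD 1, so I'd treat the low runs as losses.

- Culture age is the first thing to fix. Subculture twice from the freezer, inoculate at OD 0.05 and harvest in late exponential phase. Record the pH, as hours spent below about 4.5 can be damaging.
- Oxygen exposure may differ between runs. Use diluent and agar with 0.05% cysteine hydrochloride, reduced overnight, and get plates into anaerobic conditions within about 15 minutes, with an indicator.
- Clumping makes many cells count as one colony. Check under the microscope, vortex consistently and change tips between dilutions.

To separate these, sample one culture in late exponential phase and again at your longest usual incubation time. Plate triplicate dilution series immediately and after 30 minutes on the bench, then count at 48 to 72 hours. Fewer CFU per OD in the older sample implicates age, a drop on the bench suggests oxygen, and scattered replicates suggest clumps or pipetting.

Twofold variation between runs is normal. If yours stays wider, make fresh single-use freezer aliquots, especially if the current stock has been thawed repeatedly.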